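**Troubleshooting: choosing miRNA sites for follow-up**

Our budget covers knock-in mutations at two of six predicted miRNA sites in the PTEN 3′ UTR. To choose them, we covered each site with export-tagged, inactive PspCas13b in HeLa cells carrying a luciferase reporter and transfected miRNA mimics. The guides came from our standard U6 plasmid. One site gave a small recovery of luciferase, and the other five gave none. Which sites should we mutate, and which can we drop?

Drop none yet. U6 guides remain largely nuclear despite the protein's export tag, so functional sites can look inert. Repeat the screen with the same protein and capped, exported guides. Join the human U1 promoter (about 400 bp), a starting adenosine, your 30-nucleotide spacer, the direct repeat, the native downstream region and the U1 3′ box. Omit the snRNA body, including stem-loop 4 and the Sm site. Validate spacers with active Cas13b, then rank sites by recovery over a non-targeting U1 control. Protection from endogenous miRNAs is untested, so the knock-ins must confirm your choices.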